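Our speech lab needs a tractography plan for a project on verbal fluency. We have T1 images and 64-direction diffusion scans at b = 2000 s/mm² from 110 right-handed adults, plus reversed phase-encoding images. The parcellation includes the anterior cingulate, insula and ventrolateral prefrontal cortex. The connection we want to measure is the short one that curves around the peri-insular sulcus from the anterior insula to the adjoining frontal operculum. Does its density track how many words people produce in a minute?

A conventional pipeline is appropriate. Tracking to the insula or ventrolateral prefrontal cortex needs special care when it starts in the anterior cingulate. Those fibers have to cross the cingulum, forceps minor and anterior thalamic radiation, whose strong anterior–posterior signal can divert streamlines. Dividing directional amplitudes by their across-participant standard deviation is a remedy for that crossing. Your connection starts in the insula and stays lateral to it, so use unmodified fiber orientation distributions.

1. Denoise the diffusion data and correct motion, eddy currents and susceptibility distortion, using your reversed phase-encoding images. Inspect each scan before accepting it.
2. Register each T1 image to its diffusion data and segment the tissues. Check the insular region closely, because small errors matter where white matter is thin.
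3. Estimate orientation distributions with the same model for all participants.
4. Transfer the anterior insula and frontal operculum labels into native space. Make sure that neither spills across the sulcus into the other.
5. Seed at the insular gray–white interface and run anatomically constrained probabilistic tracking. Choose length and curvature limits that admit short, curved paths, and hold them fixed across people.
6. Keep streamlines ending in the opercular label. Overlay them on the T1 image to confirm that they pass around the sulcus through white matter. A deterministic run can make their shape easier to inspect.
7. Calculate density as the number retained divided by the number launched. Repeat tracking in a few participants, and increase seeding for everyone if the values fluctuate appreciably.
8. Regress fluency on density, including age, education, head motion and target size. Specify the primary hemisphere beforehand, or correct for testing both.

Report the settings, exclusions and confidence intervals, and describe any association as one with streamline density, which is an indirect measure of the underlying anatomy.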